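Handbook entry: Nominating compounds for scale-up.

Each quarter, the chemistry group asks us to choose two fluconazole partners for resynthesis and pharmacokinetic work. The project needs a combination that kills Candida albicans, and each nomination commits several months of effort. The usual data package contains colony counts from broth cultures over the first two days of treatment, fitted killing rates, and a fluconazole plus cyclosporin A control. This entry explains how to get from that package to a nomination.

1. Obtain 72 h viable counts before nominating anything, even if this means a new run. This step matters most, because partners that look alike at 24 h can end several logs apart. Cultures given fluconazole and cyclosporin A can fall sharply and then regrow by day three, so matching their killing rate does not justify months of chemistry.

2. Check that the strain's fluconazole MIC rises more than twofold between 24 and 72 h. This shows that it has tolerance for a partner to remove.

3. Inoculate replicates at about 10⁵ CFU/ml, which leaves four measurable logs. Include untreated and single-drug cultures to show what each drug does alone. Consider a fluconazole plus brefeldin A arm for sustained killing, since cyclosporin benchmarks only the early phase.

4. Sample every culture at 0, 24, 48 and 72 h, because an empty plate one day can be followed by colonies the next.

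5. Wash the cells to remove drug, and plate on drug-free agar. Use 100 µl undiluted to reach 10 CFU/ml, plus a broad range of dilutions to catch recovery.

6. Sort candidates by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). This net kill decides the shortlist, and three logs counts as fungicidal.

7. Record 24 h killing separately, along with rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU). Rebound beyond replicate variation reveals regrowth. Check it each time, as regrowth is documented under few conditions.

8. Treat candidates below detection as equal, since the plates cannot distinguish them. Try lower partner doses or larger plated volumes, and extend the run if changing counts could alter the choice.

9. Test finalists across doses in a 72 h matrix. Resuspend the wells, spot 2 µl on drug-free agar and read after 24–48 h, remembering that small spots miss rare survivors.

10. State that the nomination rests on culture data. Poor bioavailability can still defeat a lasting killer in animals.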